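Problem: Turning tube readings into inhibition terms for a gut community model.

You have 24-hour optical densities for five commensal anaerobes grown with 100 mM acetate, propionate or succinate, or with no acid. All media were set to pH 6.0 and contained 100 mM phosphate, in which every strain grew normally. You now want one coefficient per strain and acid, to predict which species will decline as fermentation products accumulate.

Every coefficient would come from a single, high phosphate concentration. Buffer that does no harm alone can magnify an acid's inhibition or turn mild stimulation into suppression, so the model could predict declines that depend on your medium. Normal acid-free growth cannot exclude this.

Before exporting coefficients:

1. Regrow each strain with each acid, and without acid, at 0, 10, 50 and 100 mM phosphate. Include three independent cultures and uninoculated blanks, and record starting and final pH.
2. Divide each blank-corrected density by the acid-free value at the same phosphate level.
3. Fit density against acid, phosphate and their interaction.
4. Take coefficients from the weakest buffer that holds pH within 0.2–0.3 units, provided neighboring levels agree.

If the ratios disagree, run the model separately with each set and report final pH, since drift could also explain the difference. Equalizing sodium is no remedy, because it leaves ionic strength, a possible cause, unequal. Evidence for this interaction is narrow, so check every strain instead of assuming that 50 mM is safe.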